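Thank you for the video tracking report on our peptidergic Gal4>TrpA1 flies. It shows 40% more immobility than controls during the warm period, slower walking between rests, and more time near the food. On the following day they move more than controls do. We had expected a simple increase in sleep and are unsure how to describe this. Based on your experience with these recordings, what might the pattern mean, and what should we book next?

My best guess is a feeding or metabolic change, since slow walking and staying near food fit that, although satiety sleep is possible. Motor impairment comes next. Extra activity the following day could reflect reduced sleep need, foraging after underfeeding, or a separate effect of other cells in the driver, perhaps in the ventral nerve cord. For now, I'd call it "increased immobility with slowed walking and subsequent hyperactivity."

I'd book these in order, with both parental controls at the same temperature:

- Test arousal with graded vibration during the warm period. Sleeping flies need stronger stimuli but then walk normally, whereas impaired flies stay sluggish.
- Measure intake with dyed food during and after warming, to distinguish feeding from resting nearby.
- Run a warm climbing assay if responses are sluggish.
- Before calling the next day a rebound, record with and without tsh-Gal80, using GFP to confirm it removes cord expression and spares your brain cells. Similar immobility without the later hyperactivity suggests different sources.

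First, have the existing videos checked for feeding and grooming, which tracking can score as immobility.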